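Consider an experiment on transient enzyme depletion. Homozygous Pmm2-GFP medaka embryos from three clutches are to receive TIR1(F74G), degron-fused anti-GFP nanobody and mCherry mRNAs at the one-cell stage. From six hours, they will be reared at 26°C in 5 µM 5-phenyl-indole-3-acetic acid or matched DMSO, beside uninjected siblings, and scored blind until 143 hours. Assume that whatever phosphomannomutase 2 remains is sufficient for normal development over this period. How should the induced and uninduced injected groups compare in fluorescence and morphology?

The F74G substitution enlarges the auxin pocket of TIR1 to fit the phenyl analogue, allowing induction at low concentrations. Since only induced embryos receive the compound, any toxicity could masquerade as enzyme deficiency. However, that concern mainly belongs to older systems using natural auxin at hundreds of micromolar. At 5 µM, roughly a hundredfold lower, the analogue is unlikely to disturb development. Both groups also share the DMSO exposure, injection and mRNA load.

Induced embryos should lose much of their GFP fluorescence within hours to a day, while uninduced embryos stay near the uninjected level, perhaps slightly lower through basal degradation. The mCherry signal should be similar in both injected groups because it marks delivery and is not targeted. As the injected mRNAs and their products decay over several days, newly made Pmm2-GFP should narrow the gap.

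With enough enzyme remaining, morphology should be normal in both groups through 143 hours, apart from occasional injection damage at similar rates. The induced embryos will be less green but otherwise alike.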